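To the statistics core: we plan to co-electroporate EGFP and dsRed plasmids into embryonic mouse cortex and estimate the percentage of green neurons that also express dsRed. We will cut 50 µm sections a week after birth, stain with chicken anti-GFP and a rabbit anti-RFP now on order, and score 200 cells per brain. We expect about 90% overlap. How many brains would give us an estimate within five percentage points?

Your percentage rests on two stains each identifying only its own target. When one also responds to the other's, the error repeats in every sample, and replication merely narrows the interval around the wrong number.

For you, anti-RFP binding to EGFP would inflate the overlap. If half the green neurons truly had dsRed and 80% of the rest stained falsely, you would see exactly your expected 90%.

Some rabbit anti-RFP antibodies do stain EGFP-only cells, while dsRed-only cells stay red-only. This is known from culture, and its strength in sections is uncertain, but high overlap cannot establish co-expression until you exclude it. Please begin with a pilot that includes EGFP-only and dsRed-only brains, stained with all antibodies and imaged identically. Measure the fraction c of EGFP-only cells scored red. Given comparable EGFP levels and complete dsRed detection, an observed overlap f corresponds to a true overlap of (f − c)/(1 − c). That becomes unstable as c nears one, so if the anti-RFP is responsible, replace it and restain. Send us per-brain counts from the validated stain, and we will calculate the number of brains from their variation.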